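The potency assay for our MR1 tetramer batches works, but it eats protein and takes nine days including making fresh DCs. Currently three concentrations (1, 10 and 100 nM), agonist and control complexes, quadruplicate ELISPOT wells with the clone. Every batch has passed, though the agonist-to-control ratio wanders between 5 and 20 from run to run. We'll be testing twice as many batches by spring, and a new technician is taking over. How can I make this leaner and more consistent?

Lower the doses first. With DCs, 5-OP-RU tetramer is half-maximal around 1 pM or below, so yours probably all saturate and would pass weak batches. High doses of 6-FP control can also stimulate with DCs, which may contribute to your wandering ratio.

Replace fresh DCs with a frozen single-donor bank to limit drift from DC variation. The assay then takes two to three days.

1. Freeze single-use aliquots of DCs, clone and a reference tetramer batch.
2. Titrate both complexes once, from 0.01 pM to 100 nM. Then run agonist in triplicate at two unsaturated doses where control matches DCs plus clone alone, and control at the higher dose only. This cuts protein use by over 90%.
3. Report potency relative to the same-plate reference, with a separate control limit against tetramer-free wells. Small control counts make ratios unstable.
4. Test several batches per plate, with fixed cell numbers and reader settings.

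Have the technician run both versions on three previous batches and a deliberately diluted sample, to set provisional limits and confirm that a weak batch fails.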